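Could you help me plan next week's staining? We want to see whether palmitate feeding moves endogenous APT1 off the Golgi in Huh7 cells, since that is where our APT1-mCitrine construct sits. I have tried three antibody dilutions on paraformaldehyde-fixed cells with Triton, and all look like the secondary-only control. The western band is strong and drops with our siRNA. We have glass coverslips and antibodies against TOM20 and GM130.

Establish the starting location before adding palmitate. The mCitrine tag probably accounts for the Golgi signal, and endogenous APT1 is more likely to be on mitochondria for the most part. Your blank images suggest an inaccessible epitope, so further titration or a softer detergent is unlikely to help.

First, plate control and siRNA-treated cells, then fix and quench them. Keep one set for your Triton protocol.

For the other set, substitute denaturing retrieval. Add pH 9.0 buffer containing 5% SDS, 10 mM Tris base and 1 mM EDTA, wait 30 minutes, and heat the immersed coverslips at 95°C for 5 minutes. Cool, wash at least three times with PBS, and block overnight in 0.5% BSA. Apply each antibody for 30 minutes, washing after each.

Next, see which preparation gives staining that the siRNA removes. This check matters because retrieval has a mixed record across labs. Make sure TOM20 and GM130 still show intact organelles, and compare APT1 with each.

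Once the signal passes, confirm its location by mitochondrial fractionation and begin the palmitate experiment.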